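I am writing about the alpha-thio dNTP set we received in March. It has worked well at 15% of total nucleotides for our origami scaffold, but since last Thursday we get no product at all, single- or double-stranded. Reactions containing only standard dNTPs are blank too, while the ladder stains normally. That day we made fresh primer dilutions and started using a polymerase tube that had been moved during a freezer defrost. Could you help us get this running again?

The polymerase is the likeliest culprit, with the new primer dilutions a close second. Because reactions with only standard dNTPs also fail, the alpha-thio set is very unlikely to be responsible, and the normal ladder shows that your staining works.

You can separate the two in one run. Using standard dNTPs and a template you trust, set up four ordinary PCRs with both primers at about 0.4 µM: the moved polymerase and a different, known good tube, each with Thursday's dilutions and with primers newly diluted from stock. If only the good enzyme works, discard the moved tube. If only the remade primers work, discard Thursday's dilutions. If you need both replacements to get a band, both were faulty. Many polymerases survive a few hours of warming, so the test is worth doing before you reorder.

When remaking the primers, thaw and vortex the stocks fully, check the names on the tubes, and dilute in fresh nuclease-free water or 10 mM Tris. Common slips are diluting the same primer twice, confusing nM with µM, or using a buffer with too much EDTA. In asymmetric PCR, an extra dilution of the limiting primer can remove almost all visible product. An A260 reading of the stocks and the more concentrated dilutions will catch a large error.

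Should all four reactions be blank, consider what else was in that freezer. Repeat with fresh template, standard dNTPs and fully thawed, well mixed buffer, confirm that magnesium went in, and check that nobody has edited the cycler program. An unrelated template and primer pair that works in a colleague's hands makes a useful positive control.

Once the band returns, run your usual asymmetric recipe with 0 and 15% alpha-thio nucleotides side by side before scaling up. Only if the thio reaction alone then fails would I replace the set. Storing it in small aliquots at −20 °C will limit freeze-thaw damage in the meantime.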